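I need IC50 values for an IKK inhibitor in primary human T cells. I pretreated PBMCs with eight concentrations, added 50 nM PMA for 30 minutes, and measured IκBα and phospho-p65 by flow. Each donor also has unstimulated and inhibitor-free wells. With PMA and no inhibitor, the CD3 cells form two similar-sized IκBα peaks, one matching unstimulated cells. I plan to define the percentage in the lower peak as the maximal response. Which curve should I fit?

Resolve that split control before fitting anything. At this dose and time, PMA should move essentially the complete T cell population to lower IκBα. The absence of ionomycin does not account for the upper peak, because protein kinase C can activate IKK on its own. Scaling half a response to 100% could build a technical fault into every IC50.

See whether the upper peak also lacks a phospho-p65 increase. Then repeat the controls with fresh PMA, a 37°C water bath and prompt fixation in ten volumes for 10 minutes at 37°C. B cells should also shift completely. Monocytes cannot verify the PMA, as they show no robust response here. Donor variation is not well characterized, so include another healthy donor.

Once the T cells move together, rerun the titration. Using their median IκBα fluorescence, calculate:

Percent inhibition = 100 × (inhibitor with PMA − PMA alone) / (unstimulated − PMA alone).

Fit a four-parameter logistic curve against log concentration for each donor, and check that phospho-p65 gives a consistent answer.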